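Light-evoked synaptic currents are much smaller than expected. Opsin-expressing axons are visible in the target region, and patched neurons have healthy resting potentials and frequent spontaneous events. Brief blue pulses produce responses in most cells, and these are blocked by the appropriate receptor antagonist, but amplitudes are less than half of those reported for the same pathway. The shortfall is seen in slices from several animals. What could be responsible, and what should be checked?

The likeliest cause is that fewer axons are being recruited than in the published work, through lower opsin expression or weaker illumination. Visible fluorescence doesn't guarantee enough opsin to fire an axon, and the healthy cells and antagonist block suggest that the preparation is basically sound.

Check the light first, because it is quickest. Measure power under the objective, divide by the illuminated area, and run an intensity series in a few cells. Around 5 to 10 mW/mm² for 1 to 5 ms is usually adequate for ChR2. If responses are still growing at maximum power, light is limiting, so open the diaphragms and check the filters and alignment. Try a lower-power objective too, since a 40x field can miss much of the dendritic tree.

An early plateau at a small amplitude points toward too few transduced axons. Section the injection sites to see how much of the source region is covered, and compare serotype, promoter, titer, opsin variant and expression time with the paper. Long projections often need four to six weeks or more. Correct the coordinates or volume if coverage is patchy, and try a fresh virus lot if labeling is well placed but weak.

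Next, compare recording conditions. Release depends steeply on calcium, so using 1.2 mM instead of 2 to 2.5 mM could explain the whole shortfall. Match the holding potential and, for inhibitory currents, internal chloride. Keep series resistance below about 20 megohms, use a cesium internal for distal inputs, and leave 15 to 30 seconds between trials to avoid depression. Also check whether the authors used 4-AP, recorded in a denser part of the projection, or excluded weak responders.

If you are stimulating single terminals with brief, focused pulses, near-threshold light can give late, jittery, miniature-sized responses. This may not happen at every synapse, so check whether more light enlarges the successes and tightens their timing, and measure where they first plateau.

If all of that matches, accept the smaller currents, since optogenetic amplitudes commonly differ twofold between labs. Stable responses remain usable with interleaved controls and within-slice comparisons, such as normalizing to a neighboring reference cell.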